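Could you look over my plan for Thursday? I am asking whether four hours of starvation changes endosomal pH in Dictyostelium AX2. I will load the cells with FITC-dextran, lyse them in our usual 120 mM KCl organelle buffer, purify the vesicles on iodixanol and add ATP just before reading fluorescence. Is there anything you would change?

Change the buffer first. These vesicles can aggregate and lose acidity once monovalent ions exceed about 25 mM, which could erase any starvation effect. Drop the iodixanol too, since lengthy purification can cost acidity that your final ATP addition may not recover.

1. Make 210 mM sucrose, 20 mM HEPES, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol. Titrate to pH 7.3 with Tris, because KOH adds potassium. Never dilute the sucrose.
2. Chill washed cells in five volumes for five minutes, then push them twice through a 5 µm polycarbonate filter.
3. Clear at 4 °C using 1,000×g for five minutes, then 2,000×g and 4,000×g for ten each. Collect vesicles at 20,000×g for ten.
4. Resuspend in that buffer plus 1 mM ATP and 10 mg/ml BSA. Read immediately, including a 2 µM nigericin control to collapse the gradient.

Not every lab sees this salt sensitivity, so before Thursday, compare pH and clumping in both buffers at matched osmolarity.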